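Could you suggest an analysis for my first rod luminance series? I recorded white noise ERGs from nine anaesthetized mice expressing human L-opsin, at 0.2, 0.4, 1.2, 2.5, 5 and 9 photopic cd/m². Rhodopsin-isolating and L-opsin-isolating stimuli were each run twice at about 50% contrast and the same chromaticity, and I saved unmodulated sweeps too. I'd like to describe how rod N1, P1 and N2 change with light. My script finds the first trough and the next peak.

Hold off on the script until you have classified each level's polarity. Your top three levels may show an inverted cone-like response, only slightly smaller than the L-opsin one. The script would report its 40 ms dip as a believable rod N1.

First, cross-correlate all sweeps, including unmodulated ones, with the appropriate pigment excitation. Check that each response clears the noise and that its repeats agree, especially at 2.5 cd/m².

Next, ask whether each rhodopsin trace resembles your dimmest one or the negative of its L-opsin counterpart. Use overlays and correlations that keep their sign. Other groups' findings are inconsistent, so let these comparisons set your boundary, including where 1.2 cd/m² belongs.

Then run the script on rod-shaped levels alone. With 0 to 6 ms as baseline, measure N1 and N2 from there, P1 from N1, and times from zero lag.

End your rod curves where that shape ends. Publish any inverted traces alongside them, unflipped, and never plot those levels as zero amplitude.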